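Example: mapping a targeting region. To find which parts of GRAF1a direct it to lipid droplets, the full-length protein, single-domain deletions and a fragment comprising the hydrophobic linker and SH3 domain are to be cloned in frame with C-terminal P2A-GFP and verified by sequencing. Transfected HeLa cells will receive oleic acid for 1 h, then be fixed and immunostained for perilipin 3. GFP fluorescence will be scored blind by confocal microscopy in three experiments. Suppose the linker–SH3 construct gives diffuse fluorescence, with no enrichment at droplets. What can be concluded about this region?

The obvious reading is that the linker and SH3 domain are insufficient to target lipid droplets. That depends on GFP remaining attached to the fragment, since any separation would leave us following the tag alone.

With an ordinary fusion, such separation would be an occasional accident of proteolysis. Here it is built into the construct. P2A makes the ribosome skip a peptide bond, so most translation events produce the GRAF1a fragment and GFP as separate proteins. Free GFP spreads through the cytoplasm and nucleus wherever the fragment goes. Even the full-length construct should look largely diffuse, with at most a faint droplet signal from the small unskipped fraction. Sequencing and blind scoring cannot remedy this.

The constructs should be remade as direct GFP fusions with a flexible linker, checked for intact protein by anti-GFP immunoblot, and compared for enrichment at perilipin 3-positive droplets, using full-length GRAF1a and GFP alone as controls.

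As it stands, the fluorescence only identifies transfected cells, and nothing can be concluded about targeting by this region.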